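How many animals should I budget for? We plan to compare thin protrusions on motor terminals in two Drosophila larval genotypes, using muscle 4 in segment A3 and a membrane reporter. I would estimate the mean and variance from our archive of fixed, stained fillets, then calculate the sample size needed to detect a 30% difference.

Your calculation assumes that the finest structures survived processing. Preservation can keep a cell's outline while dropping its narrowest extensions, and statistics on the remainder then describe the preparation as much as the biology.

If that happened in your archive, the mean is too low and the variance unreliable. You could run a seemingly well-powered study and miss a real difference.

Adult s-LNv clock terminals lose their bouton filopodia on fixation despite looking well preserved, probably because these are poorly stabilised. Whether your terminals do likewise needs checking before you choose a number.

Image a few fresh fillets of each genotype in saline, fix them, and reimage the same terminals. Divide fixed counts by live counts. If retention is near one in both genotypes with the archive's protocol, use the archive. Otherwise, estimate the variance from live counts, with each larva as one replicate, and schedule the whole study unfixed. Match reporter dose and temperature throughout, since they may affect remodelling.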